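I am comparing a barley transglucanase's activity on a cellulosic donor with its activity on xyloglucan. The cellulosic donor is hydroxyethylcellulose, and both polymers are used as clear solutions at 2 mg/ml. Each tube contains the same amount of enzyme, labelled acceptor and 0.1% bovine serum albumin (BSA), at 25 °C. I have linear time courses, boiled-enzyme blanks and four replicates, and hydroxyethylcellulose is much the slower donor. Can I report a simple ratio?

Yes, you can. Low BSA becomes a concern with insoluble cellulose, such as paper or cotton, where enzyme probably sticks to the fibres and appears less active than it could be. Your hydroxyethylcellulose is dissolved, so there are no fibres to retain enzyme, and your usual 0.1% is appropriate.

Subtract the blanks, fit a slope to each time course, and divide the mean hydroxyethylcellulose rate by the mean xyloglucan rate. Give the uncertainty and assay conditions, and describe the result as relative activity on these two soluble polymers at 2 mg/ml.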